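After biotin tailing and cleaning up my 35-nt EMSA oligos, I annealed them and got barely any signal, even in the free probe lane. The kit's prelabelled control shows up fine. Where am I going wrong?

My best bet is that you lost the oligos during cleanup, especially if you used a PCR column or standard beads, which retain 35-mers poorly. The good control shows that transfer, crosslinking and detection work, but it doesn't test your labelling or recovery.

I'd consider these causes, in order:

1. The cleanup removed the probe. Beads can lose it even with added isopropanol, since a 35-mer needs roughly 51–55% final at 7.5% PEG, and biotin tails may shift that. Switch to an oligo-rated column or a G-25 spin column. Many tailing kits only call for extracting the TdT with an equal volume of chloroform:isoamyl alcohol (24:1) and keeping the upper aqueous phase. If that's what you did, the next cause is likelier.
2. The tailing was inefficient. TdT needs a free 3′ hydroxyl and prefers single strands, so check for 3′ modifications or strong hairpins and label each strand separately. Typical conditions are 5 pmol oligo in 50 µL for 30 minutes at 37°C. Use the cobalt-containing buffer, keep EDTA low and dilute the enzyme only just before use.
3. You loaded too little. Recalculate the dilutions through labelling, cleanup and annealing, aiming for about 20 fmol duplex per lane. Mixing equal volumes of two 100 nM strands gives 50 nM duplex.

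A dot blot will separate these without another gel. Label a fresh batch alongside the kit's unlabelled control oligo, if supplied. Spot matched dilutions from before cleanup, after cleanup and after annealing onto positively charged nylon beside the prelabelled control, then crosslink and detect.

Signal that disappears after cleanup confirms loss. Weak signal beforehand means poor labelling, pointing to your oligos if the unlabelled control tails well, and to the enzyme or biotin nucleotide if it doesn't. Strong spots throughout suggest a dilution or loading error. Failed annealing alone would still give you a visible single-stranded band.

If labelling stays poor, order the oligos with 5′ biotin. Anneal them in 10 mM Tris with 50 mM NaCl by heating to 95°C and cooling slowly, and you can skip both tailing and cleanup.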